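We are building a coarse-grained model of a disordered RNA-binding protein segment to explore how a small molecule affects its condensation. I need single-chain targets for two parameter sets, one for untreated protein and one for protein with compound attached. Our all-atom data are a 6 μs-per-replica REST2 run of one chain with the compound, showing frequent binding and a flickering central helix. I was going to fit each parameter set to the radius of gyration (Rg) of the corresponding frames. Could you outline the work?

Take the untreated targets from a new simulation containing no compound. Frames in which the compound has merely drifted away can be roughly 1 Å more expanded than this apo ensemble, however converged they appear. Fitting to them could build a fictitious compaction into your parameters, and every condensation prediction would inherit it. The suspected cause is capture of compact conformations together with poor sampling of the rest. This rests on little evidence, so the plan includes a check.

First, run the apo chain for about 6 μs per replica, keeping your force field, box and temperature ladder. Hold off fitting until it finishes.

Second, select bound frames from the unscaled replica of the existing run, using any protein–compound heavy-atom distance below about 6 Å.

Third, take the apo and bound means as your size targets. Obtain their errors by blocking and add these in quadrature for ΔRg = Rg(bound) − Rg(apo). If ΔRg is within error, do not tune in a size difference. All frames minus apo gives the net effect at your simulated concentration.

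Fourth, compare the unbound frames with apo and record the mismatch. If it approaches the bound–unbound gap, that gap gives no support for compaction. Independent repeats will tell you whether it persists.

Fifth, score each frame's helicity with Sα = Σ(1 − x⁸)/(1 − x¹²). The sum covers six-residue windows, and x is each window's RMSD from an ideal helix divided by 0.8 Å. Draw F = −RT ln P(Rg, Sα) for the apo and bound ensembles.

Sixth, set an Sα cutoff just above the main apo minimum and an Rg cutoff around the compact basin. Measure the compact helical fraction in each ensemble, and shift both cutoffs to test its stability. This fraction can grow with no change in mean Rg, in which case a model fitted only to size would miss the compound's effect.

These targets remain force-field predictions until experiments support them.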